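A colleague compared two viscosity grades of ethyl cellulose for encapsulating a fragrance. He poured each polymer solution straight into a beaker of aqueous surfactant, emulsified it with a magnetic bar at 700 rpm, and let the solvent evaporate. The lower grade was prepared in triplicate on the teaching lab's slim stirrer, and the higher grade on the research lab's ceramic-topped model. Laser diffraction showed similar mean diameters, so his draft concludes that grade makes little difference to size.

These particles begin as droplets torn apart by the flow around the bar, so their final size records both the liquid's properties and the stirrer's action. That holds whether the polymer is poured or injected, and however the particles are measured.

The draft's conclusion is therefore premature. Changing stirrer model at a fixed setting can move diameter by something like a third, enough to cancel a real effect of grade. Triplicates cannot reveal an offset common to all three, and a calculation showing that the speeds must be close would not establish equal agitation. The evidence for such offsets is narrow, so he needs to check with his own emulsion.

I recommend completing the design with three batches of each grade on the opposite stirrer, using the same beaker and bar. He should then fit log(mean diameter) = grade + stirrer + interaction, entering one value per batch, and examine the grade difference within each instrument. If those differences disagree, he should report both. For now, he can say only that sizes were similar when grade and stirrer changed together.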